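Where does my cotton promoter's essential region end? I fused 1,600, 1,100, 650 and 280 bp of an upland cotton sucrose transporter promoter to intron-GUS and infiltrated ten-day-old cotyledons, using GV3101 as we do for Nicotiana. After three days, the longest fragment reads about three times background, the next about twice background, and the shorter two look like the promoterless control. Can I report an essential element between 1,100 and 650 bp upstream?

You cannot tell yet. With your best construct so close to background, a fragment retaining useful activity could easily disappear. GV3101 is a likely reason: in cotton cotyledons, expect it to yield only about a tenth of what LBA4404 would.

Move all four fragments and the promoterless vector into LBA4404. The size of the gain is not firmly established, so run your old full-length stock alongside once. Resuspend to OD600 0.8–1.0 in half-strength MS, pH 5.8, with 3% sucrose and 165 µM acetosyringone. Degas briefly and add 0.01% Tween 20. These additives are tuned for EHA105, so confirm them while piloting harvests at days three to five with your longest and weakest fragments.

Assay three or more seedlings each, reporting 4-MU per minute per milligram of protein after subtracting the control.

Also look for W-boxes or other defense motifs in the deleted interval. LBA4404 increases wound-responsive transcription, as does Silwet L-77. If such motifs are present, repeat that pair in EHA105 with Tween, accepting roughly a quarter of the signal for less interference from infection.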